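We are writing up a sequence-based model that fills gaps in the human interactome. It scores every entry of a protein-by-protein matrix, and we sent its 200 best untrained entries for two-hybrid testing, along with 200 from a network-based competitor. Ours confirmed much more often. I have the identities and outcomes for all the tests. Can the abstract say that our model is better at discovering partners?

That depends on how many of your predictions and confirmations are self-pairs, so count them for both models. Homodimers are much likelier hits than arbitrary pairs, and being real, they pass fresh assays too. Split the outcomes into self-pairs and pairs of different proteins, and report positives/(positives + negatives) for each, with counts and confidence intervals. Make the claim only if your advantage holds for different proteins. If you tested few of those, mask the matrix diagonal, take a new top 200 and test it first.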